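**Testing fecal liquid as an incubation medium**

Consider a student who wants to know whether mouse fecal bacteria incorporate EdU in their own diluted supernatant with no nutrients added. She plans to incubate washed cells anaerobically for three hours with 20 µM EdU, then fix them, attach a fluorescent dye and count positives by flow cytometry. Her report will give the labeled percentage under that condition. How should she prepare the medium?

The natural first choice is plain supernatant, and here it is correct. That choice fails when the goal is to collect replicating cells, because mouse fecal bacteria show essentially no labeling in it. Such work calls for a 1:1 mixture with reduced BHI. This student, however, is asking about the unsupplemented liquid itself, and broth would change the condition under test. A value near zero answers her question about incorporation, although it does not prove that replication has stopped. She should use supernatant alone and report the labeled fraction after subtracting the clicked no-EdU background.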